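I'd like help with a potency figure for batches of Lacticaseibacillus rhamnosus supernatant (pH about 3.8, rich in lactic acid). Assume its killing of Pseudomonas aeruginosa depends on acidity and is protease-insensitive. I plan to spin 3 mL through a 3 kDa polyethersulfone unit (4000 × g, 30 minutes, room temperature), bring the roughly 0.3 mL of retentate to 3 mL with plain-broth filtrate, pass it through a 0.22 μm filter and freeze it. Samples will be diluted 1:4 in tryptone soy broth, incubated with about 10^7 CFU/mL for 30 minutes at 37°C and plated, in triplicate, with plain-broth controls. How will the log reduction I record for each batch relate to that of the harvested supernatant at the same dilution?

A 3 kDa membrane retains proteins and other large molecules, while lactic acid, at 90 Da, passes through with the water. The retentate therefore holds acid at about its original concentration, in only a tenth of the volume. Could activity be lost during the spin? Adsorption and inactivation should be negligible for lactic acid, but roughly 90% of it will leave in the filtrate that you are not testing.

Restoring the volume with plain broth dilutes the remaining acid tenfold and buffers it. After the further 1:4 dilution, you have a fortieth of the harvested concentration, probably at a pH above 6. That should not appreciably kill P. aeruginosa in 30 minutes.

Your recorded log reductions will therefore be near zero for every batch, however well the harvested supernatant kills at 1:4. No correction factor will recover the potency or rank the batches. Assay the whole 0.22 μm-filtered supernatant, or the 3 kDa filtrate, and record the final assay pH, since it strongly governs killing.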